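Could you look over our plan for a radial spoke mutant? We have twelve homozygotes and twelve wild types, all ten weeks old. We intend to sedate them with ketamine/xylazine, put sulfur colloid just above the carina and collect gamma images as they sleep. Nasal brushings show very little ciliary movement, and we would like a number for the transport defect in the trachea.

Counts leave a sleeping mouse's trachea through both ciliary beating and expiratory airflow. When beating fails, airflow takes over and can deliver roughly 80% of wild-type clearance, so it is no fixed, subtractable baseline.

Instead, overdose each animal, confirm death, then instill and image straight away, keeping it flat at 37°C. Report the mutants' early slope as a percentage of wild type, expecting about zero if their cilia are ineffective.

Other groups' experience varies, so check that death largely spares wild-type clearance and abolishes it in an established immotile line.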